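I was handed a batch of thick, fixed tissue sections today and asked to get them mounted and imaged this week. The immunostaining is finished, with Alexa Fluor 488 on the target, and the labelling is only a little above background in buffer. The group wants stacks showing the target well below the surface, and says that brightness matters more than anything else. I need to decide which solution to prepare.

My reflex is RIMS, but it contains 80-88% iohexol (Histodenz). Iohexol and related iodinated contrast agents dim xanthene dyes, Alexa Fluor 488 included, and higher concentrations take more signal. I need less iohexol, with other solutes supplying the refractive index. So I'll prepare OPTIClear: 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine, all w/v, brought to pH 7-8 with HCl. After six hours at 37 °C, I'll mount in that solution and image promptly. Some dimming will remain, so I'll first compare a spare section's surface brightness before and after immersion.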